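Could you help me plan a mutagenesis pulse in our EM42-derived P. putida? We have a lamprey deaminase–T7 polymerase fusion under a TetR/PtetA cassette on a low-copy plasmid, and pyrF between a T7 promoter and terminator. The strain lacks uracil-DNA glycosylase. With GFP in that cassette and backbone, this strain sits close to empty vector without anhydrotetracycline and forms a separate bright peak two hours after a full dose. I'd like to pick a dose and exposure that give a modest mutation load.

An ordinary titration is the right approach. The concern with TetR/PtetA arises when a cassette is trusted on its E. coli performance alone, because it can be almost fully on in P. putida. For the unadapted cassette on pSEVA221 in your lineage, the expectation would be about 1-fold induction. Support for that is limited, and results differ among labs and among designs sharing the name, so each construct needs checking in its host. Your GFP measurement is that check, and your cassette switches.

1. Grow starters without inducer, keeping uracil in the medium so that pyrF mutants survive. Take a starting sample.
2. Split the cultures across zero inducer and several doses up to the one you used for GFP. Try a short and a long exposure, with independent replicates.
3. Run empty-vector and polymerase-only controls in the same repair-deficient background. Polymerase alone can raise resistance severalfold in such cells, so judge the deaminase against that control.
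4. Wash out the inducer and give all cultures equal outgrowth. Existing fusion protein will take some time to disappear.
5. Plate dilutions on uracil with 5-fluoroorotic acid and on uracil alone. Correct each count for dilution, then divide the first by the second to get the resistant frequency.
6. Plate on rifampicin as a rough measure of off-target mutation.
7. Sequence pyrF and the region beyond the terminator. Expect most changes on the non-template strand and some downstream, since a single terminator is an incomplete barrier. Resistant clones were selected for loss of function, so use unselected clones if you need a population average.
8. Choose the mildest treatment that gives the load you want.

Lamprey deaminase without glycosylase can put dozens of changes into a selected clone. If even your gentlest pulse is too strong, use rat deaminase or a repair-proficient strain. You have no reason to replace the regulator.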